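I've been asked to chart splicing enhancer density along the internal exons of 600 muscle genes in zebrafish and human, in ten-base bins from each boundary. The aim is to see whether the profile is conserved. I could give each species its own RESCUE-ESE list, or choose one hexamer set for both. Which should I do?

Matching list to species feels respectful of the biology, but it changes the detector whenever I change the sample. If each detector was inferred separately, its errors become inseparable from whatever distinguishes the samples.

That could easily happen here. Most zebrafish hexamers are rich in C and poor in A, and the list leans towards amino acids that grow scarcer near zebrafish boundaries. Yet the amino acid trends themselves are nearly the same as in mammals. My fish curve would probably come out flattened or inverted, and I'd report divergence that the exons don't support.

So I favour one set, but it has to earn its place. I'll compare each candidate's bases with coding sequence and verified enhancers. Using exons genome-wide, I'll fit amino acid frequency against distance over codons 2 to 34 and confirm that the species agree. Then I'll rank-correlate those slopes with amino acid representation in each set, requiring a negative sign. Only 34 hexamers are shared, so I'll try the human list too. Neither is established in fish, and I'll plot both if they pass, with the suspect motifs shown separately.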